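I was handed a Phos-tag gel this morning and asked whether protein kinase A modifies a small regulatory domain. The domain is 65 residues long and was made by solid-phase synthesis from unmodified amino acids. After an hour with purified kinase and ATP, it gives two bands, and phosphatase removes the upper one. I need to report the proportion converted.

Could any of that upper band predate the reaction? It could with a substrate expressed in E. coli, because the host sometimes phosphorylates even proteins with no kinase domain. But this domain was assembled chemically from unmodified building blocks and has never been inside a cell. It entered the tube without phosphate, so there is nothing to strip off beforehand.

I will read the gel the usual way. I will measure both bands, divide the upper intensity by their sum, and report that as the proportion phosphorylated during the hour.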